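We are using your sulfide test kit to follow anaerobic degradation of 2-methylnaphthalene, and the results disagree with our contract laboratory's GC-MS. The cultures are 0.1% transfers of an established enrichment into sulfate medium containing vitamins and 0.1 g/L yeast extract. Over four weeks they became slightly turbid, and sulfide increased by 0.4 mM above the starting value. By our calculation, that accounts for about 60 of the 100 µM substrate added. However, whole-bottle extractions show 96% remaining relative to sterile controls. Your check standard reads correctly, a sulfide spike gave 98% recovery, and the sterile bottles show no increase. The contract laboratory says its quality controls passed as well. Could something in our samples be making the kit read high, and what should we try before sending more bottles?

Both results are probably right, with the sulfide coming from growth on yeast extract. At 0.1 g/L, it can supply enough electrons for 0.4 mM sulfide several times over, and it explains the turbidity too. Your calculation is sound only if 2-methylnaphthalene is the sole donor, and sterile controls cannot test that. The 98% spike recovery argues against interference, though you can exclude a turbidity effect with a sample blank lacking the colour reagent.

Four weeks is also short for a 0.1% transfer, as these degraders often take a week or more to double. Before sending more bottles, I would do the following:

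- Set up inoculated triplicates with and without 2-methylnaphthalene. A similar sulfide rise in both confirms the background, and only the difference counts as degradation.
- Start fresh 10% transfers from an active parent, with yeast extract omitted or cut to 0.01 g/L and matching substrate-free controls.
- Keep the existing bottles and measure sulfide every two weeks, watching for a second rise over the next few months.

Send bottles for GC-MS, with sterile controls, once sulfide exceeds the substrate-free controls by about 0.3 mM. Complete oxidation of 100 µM would give about 0.68 mM. If no difference appears after three or four months, check that the parent still degrades the substrate.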